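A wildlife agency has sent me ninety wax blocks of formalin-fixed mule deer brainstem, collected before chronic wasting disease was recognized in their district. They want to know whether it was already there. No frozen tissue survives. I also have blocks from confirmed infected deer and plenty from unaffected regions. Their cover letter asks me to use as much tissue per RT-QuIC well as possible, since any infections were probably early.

A single false positive would rewrite this district's history. Heavy loading will probably amplify after dewaxing, but uninfected fixed brainstem can occasionally react too.

First I must exclude prions transferred during sectioning. I'll shave each block with an unused blade, discard it, and collect sections with a second.

Next I'll run known positives, weak ones included, and dozens of identically processed negatives from 10⁻² through 10⁻⁸. Negatives that react need a clean recut and retest, since chance reactions may disappear on repetition while contamination can keep returning.

Afterward I'll choose one dilution for its separation. My starting candidate is 10⁻⁴ tissue, a thousandfold dilution of 10% homogenate. That figure comes from limited human work, and early deer infections may need more tissue, which I'll allow if my negatives support it.

I'll call a deer positive when at least two of four wells rise and their averaged maxima exceed the negatives' mean by over five standard deviations. Suspect archive blocks get recut too. Signal appearing only at heavier loads than I validated goes to immunohistochemistry.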